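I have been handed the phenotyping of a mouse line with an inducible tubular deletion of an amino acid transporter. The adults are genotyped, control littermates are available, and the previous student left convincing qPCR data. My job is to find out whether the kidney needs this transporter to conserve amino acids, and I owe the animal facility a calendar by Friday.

My first instinct is to collect urine at two weeks, once the message is gone. But tubular cells persist, and their cortical transporter could still be mostly there. I will aim for week five, with doxycycline on days 0–10 and a booster on days 28–30. That timing has thin support, so I need pilot blots of cortical membranes, separate from medulla, showing roughly 90% loss. I will repeat those in the final animals. Spare capacity could still hide a leak, so half of each genotype gets high-protein food for the last week.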